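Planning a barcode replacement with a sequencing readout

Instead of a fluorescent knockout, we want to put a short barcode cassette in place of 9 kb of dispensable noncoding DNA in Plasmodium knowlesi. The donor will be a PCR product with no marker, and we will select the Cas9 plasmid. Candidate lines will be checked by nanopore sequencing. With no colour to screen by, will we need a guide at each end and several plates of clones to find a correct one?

Start with a single guide near the middle, and put your effort into 800 bp homology arms.

Your arms will be around 4.5 kb from that cut. P. knowlesi tolerates such gaps well: edited parasites become a gradually smaller part of the surviving culture as the gap widens, and longer arms reverse much of the decline. Copying the 400 bp arms from an ordinary tagging design is what could leave you searching plates, since at 5 kb their yield is low and erratic. With 800 bp, about one survivor in two is edited at that distance.

Those expectations come from reporter donors at one locus with one guide, so your barcode's yield may differ. An advantage over two guides isn't established either, but one is enough for a replacement of this size.

Transfect, select, allow regrowth and clone by dilution. Sequencing a junction amplicon from the bulk culture won't show how much of it is edited. Sequence a modest set of clones instead, and choose one with both junctions correct and the native 9 kb absent.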